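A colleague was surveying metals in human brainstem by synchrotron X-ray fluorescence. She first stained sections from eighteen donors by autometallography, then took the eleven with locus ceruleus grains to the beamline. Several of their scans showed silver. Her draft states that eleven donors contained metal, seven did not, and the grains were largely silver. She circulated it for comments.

The draft may wrongly clear seven donors who were never scanned. Staining, however sensitive, reveals only reactive inorganic deposits, whereas X-ray fluorescence responds to an element in any form. She should scan adjacent sections from those seven, score them blind and report all four combinations of outcomes. Only that will show how many were missed at this beamline's detection limits.

Silver in a scan also leaves the grains unidentified. She should restain neighboring sections after potassium cyanide pretreatment, with cyanide precautions, and attribute grains to silver only where they disappear.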